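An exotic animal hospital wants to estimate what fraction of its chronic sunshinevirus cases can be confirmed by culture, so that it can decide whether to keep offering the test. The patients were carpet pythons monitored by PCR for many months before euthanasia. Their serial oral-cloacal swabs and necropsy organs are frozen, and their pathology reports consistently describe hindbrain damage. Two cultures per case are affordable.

A case is confirmed only if a chosen specimen contains recoverable virus. The expected fraction is therefore

F = p + (1 − p)q,

where p is the chance that the first culture succeeds and q is the chance that the second succeeds when the first fails.

Lesions record injury, which need not coincide with infectious virus. Choosing brain and lung in chronic cases can push both terms towards zero and make the test look useless. Shedding persists but fluctuates, so choosing among many swabs raises p. Liver and kidney offer the best tissue fallback.

Accordingly, take each patient's highest-load swab by qPCR, including early dates. Vortex, clarify and filter it at 0.45 µm. Pool, homogenise and clarify liver and kidney for the second culture. Use viper heart cells with antibacterial and antifungal agents and uninfected controls. Passage weekly, look for syncytia and confirm by supernatant qPCR.

Estimate F as confirmed cases divided by cases tested. Prior evidence is scant, so tally each specimen type too. Patients swabbed only once may be confirmed less often.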